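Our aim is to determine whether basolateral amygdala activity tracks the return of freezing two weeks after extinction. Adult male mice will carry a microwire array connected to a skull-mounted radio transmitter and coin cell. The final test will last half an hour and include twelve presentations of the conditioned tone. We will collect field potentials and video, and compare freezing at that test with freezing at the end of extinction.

Enrollment will wait for a posture pilot. Even adult males may rest a transmitter against the chamber, nose down or head tilted, leaving neither software nor human reviewers able to distinguish freezing from rest. Because the evidence is only qualitative, we will check our own hardware, filming habituated, unconditioned mice laterally for half an hour with and without it. Propping or immobility beyond normal daily variation will require lighter or supported equipment and another pilot. Failing that, a separate device-free cohort will supply freezing under the same protocol, and recordings will be aligned to tones.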